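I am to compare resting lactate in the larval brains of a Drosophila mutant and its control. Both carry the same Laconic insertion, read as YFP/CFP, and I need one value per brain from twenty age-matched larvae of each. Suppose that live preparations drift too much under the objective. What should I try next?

Unequal sensor expression is the obvious worry, but a shared insertion and a ratio readout largely dispose of it.

What interests me more is that I am keeping tissue alive for a single snapshot. A readout often rests on one sturdy molecular arrangement that outlasts its surroundings. The exon junction complex, for instance, clamps around RNA and stays on through a detergent that strips off looser proteins.

My candidate for such an arrangement is the sensor. If I assume that its reading dies with the cells, I may abandon a workable comparison. In adult mushroom bodies, Laconic still distinguishes genotypes after brief cold fixation, possibly because its conformation is retained. For larvae, that is only a lead.

I will therefore bathe fresh larval brains in 40 mM lactate or PBS alone, fix them for 30 minutes in ice-cold 4% paraformaldehyde, and mount them alike. Lactate should lower YFP/CFP. If it doesn't, a null result between genotypes would mean nothing. If it does, I will dissect both genotypes in PBS, fix them identically after equally short delays, and read a higher ratio as less lactate.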